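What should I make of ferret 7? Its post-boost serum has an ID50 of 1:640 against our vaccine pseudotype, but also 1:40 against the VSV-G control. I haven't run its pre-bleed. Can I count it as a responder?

Ferret 7 is very likely a responder, but keep the call provisional until you've run the pre-bleed. Its target titer is 16-fold above the VSV-G control, and ferret serum can neutralize VSV-G nonspecifically even after heat inactivation, so the 1:40 alone doesn't count against it.

Run both bleeds on the same plate against both pseudotypes, heat-inactivated identically, in duplicate twofold dilutions from 1:20. Count it if the target titer rises at least fourfold (or meets your predefined criterion) while VSV-G stays within about twofold. Report both titers without subtracting one from the other. If you need a flat control, try RdPro, a modified RD114 envelope, checking that neither bleed inhibits it.

A high pre-bleed target titer would suggest prior exposure or residual inhibitors, while a VSV-G rise could reflect antibodies to producer-cell components in the vaccine. If the pre-bleed is unusable, compare with naive animals from the same cohort and report ferret 7 as seropositive.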